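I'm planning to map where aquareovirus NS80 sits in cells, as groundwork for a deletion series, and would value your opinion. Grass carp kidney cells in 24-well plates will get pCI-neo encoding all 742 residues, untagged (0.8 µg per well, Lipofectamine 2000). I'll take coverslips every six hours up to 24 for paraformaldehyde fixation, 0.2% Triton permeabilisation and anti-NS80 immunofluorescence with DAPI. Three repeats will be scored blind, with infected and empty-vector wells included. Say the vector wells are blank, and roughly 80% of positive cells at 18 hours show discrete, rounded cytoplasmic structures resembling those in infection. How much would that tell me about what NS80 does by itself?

My first question is whether rounded structures could simply be misfolded protein, since pCI-neo drives strong expression and NS80 will lack its viral partners. For that to overturn the reading, aggregation would have to account for most positive cells by 18 hours and also mimic the structures in infection. This is full-length, untagged protein in cells from its natural host, and it is the counterpart of mammalian reovirus µNS, a scaffold that assembles inclusions by itself. A classical aggresome would tend to be a single body beside the nucleus. Shape cannot exclude every aggregate, but self-assembly seems much likelier. Small, rounded bodies in dim cells at the earlier times would reinforce that, and the planned coverslips already let me look for them.

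I also wonder whether staining could create the pattern. Blank vector wells argue against antibody recognition of host structures or transfection complexes, and paraformaldehyde followed by Triton is unlikely to gather diffuse protein into large, discrete bodies.

So I would take the result as good evidence that NS80 is sufficient to form cytoplasmic inclusions resembling viral factories in these cells, without other viral proteins or infection, doing so in roughly 80% of detectably expressing cells at 18 hours. It would leave open whether host factors help, and whether the structures can recruit viral components or support replication. I would go ahead, using full-length NS80 at 18 hours as the reference for the deletions, provided the antibody recognises the regions each construct retains.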